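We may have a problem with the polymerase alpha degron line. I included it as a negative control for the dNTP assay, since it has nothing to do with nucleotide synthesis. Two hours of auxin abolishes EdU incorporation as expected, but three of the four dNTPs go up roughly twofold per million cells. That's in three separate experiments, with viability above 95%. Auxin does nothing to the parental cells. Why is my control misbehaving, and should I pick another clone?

Your clone is probably fine, and the rise is what I would expect. Polymerase alpha doesn't make nucleotides, but replication is their main consumer. An S phase cell holds only enough dNTPs for minutes of DNA synthesis, so pools tend to build up when replication stops and ribonucleotide reductase keeps working. Feedback and degradation differ between nucleotides, so all four needn't rise together. If the unchanged one is dGTP, check that it is comfortably above your quantification limit, since it is usually the smallest pool.

Two hours is too short for changes in cell size or cell cycle distribution to explain a doubling. Checkpoint signalling could contribute, especially in budding yeast, where it strongly stimulates nucleotide synthesis, but reduced consumption is my first bet.

The buildup isn't universal, and which dNTPs rise varies with the cells and treatment, so I would check it with one experiment:

1. Treat parental cells with aphidicolin for two hours, at around 5 µM for a mammalian line, and confirm that EdU incorporation stops. A similar dNTP pattern would show that blocking replication is enough. Avoid hydroxyurea and thymidine, which alter the pools directly.
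2. Alongside, give the degron line vehicle, auxin, aphidicolin or both. If the rise comes from stopping replication, auxin should add little to aphidicolin.
3. Compare the untreated degron and parental samples, including their DNA profiles. This tells you whether the tag or leaky degradation affects the baseline.

Count cells from parallel dishes and extract the assay dishes immediately, without a recovery period in drug-free medium, because aphidicolin reverses quickly. Keep reporting per million cells, since NTPs can also rise during arrest and normalizing to them could hide the increase.

I would only test another clone if aphidicolin abolishes EdU without raising the pools, or auxin adds substantially to its effect. The same result in a second clone would then suggest a response specific to losing polymerase alpha.

For your negative control, use the parental cells with auxin, ideally expressing TIR1, together with the degron line given vehicle. Keep the polymerase alpha line as a replication arrest control, since any other depletion that stops DNA synthesis but spares nucleotide supply could raise dNTPs in the same way.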